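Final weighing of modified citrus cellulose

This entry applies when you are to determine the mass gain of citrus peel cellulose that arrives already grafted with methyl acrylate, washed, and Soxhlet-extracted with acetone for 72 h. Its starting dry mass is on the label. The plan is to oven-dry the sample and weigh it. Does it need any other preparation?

1. Confirm the stage of the work. Dried, mercerized citrus cellulose needs a 24 h stirred water soak before iron–persulfate grafting, where it turns a gain of about 2% into one above 80%. This sample has finished reacting, so soaking cannot add grafts, and retained water would only inflate its weight.

2. Let the remaining acetone evaporate in a fume hood, because flammable vapor must be kept out of the oven.

3. Transfer all the solid to a tared weighing bottle, since lost fiber would read as reduced grafting.

4. Dry it under the conditions used for the starting fiber, so that the two masses share a basis.

5. Cool it in a desiccator and weigh it capped. Warm bottles disturb the balance, and exposed cellulose picks up moisture.

6. Repeat the drying and weighing until the mass is constant, which shows that drying is complete.

7. Calculate the percentage gain as 100 × (final dry mass − starting dry mass)/starting dry mass, and report that value with no further treatment.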